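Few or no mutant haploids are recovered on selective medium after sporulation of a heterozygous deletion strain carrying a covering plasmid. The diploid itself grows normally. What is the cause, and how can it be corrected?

Most likely the plasmid is not supplying enough functional protein. The diploid grows on its remaining wild-type allele, so its health says nothing about coverage. Poor sporulation, plasmid loss and incorrect selection are the other main causes.

To separate them, first look for asci. If fewer than about 5% of cells have sporulated, pregrow on fresh GNA medium and allow five to seven days in well-aerated, supplemented 1% potassium acetate at 25 °C.

Then plate equal amounts selecting for haploids alone, haploids with plasmid, and haploids with both plasmid and deletion. Failure on the first suggests dead spores, faulty medium or a missing haploid selection marker. A steep drop on the second indicates plasmid loss or toxicity, so maintain selection during pregrowth and try a weaker promoter. The third should give about half as many colonies as the second, and far fewer suggests poor complementation.

In that case, sequence the construct, check that the promoter is active (GAL1 needs galactose without glucose), and incubate for a week. Run the native yeast gene, with about 500 bp upstream and 300 bp downstream, on a CEN plasmid alongside.

Haploid selection can also miss real rescue. This varies between labs, so check by dissecting about 20 tetrads on YPD, even if the native gene works. Recurring spores that carry the deletion and depend on the plasmid count as rescue, even if small.

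If the native gene also fails in tetrads, look for a linked second mutation, and remake the deletion if necessary. If only yours fails, introduce it into the rescued haploid by plasmid shuffle, which bypasses germination.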